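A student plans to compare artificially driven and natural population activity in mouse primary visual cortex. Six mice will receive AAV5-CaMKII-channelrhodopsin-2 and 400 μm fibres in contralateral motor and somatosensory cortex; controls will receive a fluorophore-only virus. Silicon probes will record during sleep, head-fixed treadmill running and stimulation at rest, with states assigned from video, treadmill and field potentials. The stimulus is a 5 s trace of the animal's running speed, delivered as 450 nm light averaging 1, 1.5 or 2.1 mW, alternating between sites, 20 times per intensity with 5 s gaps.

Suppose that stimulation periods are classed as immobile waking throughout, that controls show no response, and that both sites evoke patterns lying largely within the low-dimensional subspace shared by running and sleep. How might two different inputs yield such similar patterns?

The likeliest explanation is that the circuitry in and leading to V1 shapes the pattern more than the source of the input does. The network has a few preferred modes of activity, and very different inputs excite the same ones.

Recurrent connections amplify activity in groups of neurons that excite one another, while other combinations decay quickly or are suppressed by inhibition. A broad, unstructured input therefore emerges mainly along the amplified directions. Running and sleep engage the same wiring, which explains why they share that subspace. The two stimulated areas may also converge on common cortical or thalamic relays, so some of the filtering could occur before V1.

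One might wonder whether stimulating motor or somatosensory cortex simply makes the mouse move, producing ordinary movement-related activity. That would require movement substantial enough to dominate the response, recurring across trials at both sites. Yet video and treadmill records show immobility throughout, and the field potentials indicate waking, so neither induced running nor sleep accounts for the result. The unresponsive fluorophore controls also exclude seeing the light or tissue heating as the cause.

The running-speed waveform could give the responses a similar time course, but it does not specify which neurons fire together, and that is what defines the subspace. The result therefore supports the view that natural and artificial drive are channelled into a common, low-dimensional repertoire by existing connectivity.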